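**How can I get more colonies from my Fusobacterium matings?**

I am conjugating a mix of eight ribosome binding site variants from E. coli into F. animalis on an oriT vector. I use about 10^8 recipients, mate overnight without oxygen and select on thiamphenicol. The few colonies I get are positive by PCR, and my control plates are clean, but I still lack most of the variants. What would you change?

**Best answer:** Most people would first heat-shock the recipient at 42°C, but helpful stresses differ between species, and yours may not respond. Instead, suspend the recipient alone in 12% (vol/vol) ethanol for 15 minutes, wash, and then add your donor. Hope for about a fourfold improvement, though that is unconfirmed beyond one strain, so run untreated matings alongside.

You also need more cells. At the baseline of 10^-8 to 10^-7 per recipient, yours give just one to ten transconjugants. Eight variants need about forty, so use several billion recipients.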